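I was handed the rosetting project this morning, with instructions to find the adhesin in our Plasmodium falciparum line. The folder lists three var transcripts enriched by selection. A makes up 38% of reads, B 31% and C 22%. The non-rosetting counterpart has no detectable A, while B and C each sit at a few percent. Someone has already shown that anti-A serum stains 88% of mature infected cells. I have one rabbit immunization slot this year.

I am drawn to A, but what have I actually learned about it? It is on the surface. If these cells carry more than one PfEMP1, A could have come through selection beside the real adhesin. A little B or C in the counterpart excludes neither, so all three stay. Head structures will only help me rank them.

I will make three NTS-DBLα proteins and three separate CIDRs, and immunize in the same slot. That is much cheaper than starting again next year.

For binding, I will use uninfected erythrocytes with 100 µg/ml protein for an hour on ice, then flow cytometry, including rosetting and non-rosetting domain controls. For disruption, I will titrate each anti-NTS-DBLα IgG from 0.1 to 100 µg/ml for an hour at 37°C beside irrelevant-variant IgG.

Every antibody goes on both lines. Co-display has little evidence behind it and may reflect culture adaptation, so overlapping signals will need cross-adsorption, CIDR antibodies and two-color staining.

I will name a variant only when its staining, binding and disruption agree.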